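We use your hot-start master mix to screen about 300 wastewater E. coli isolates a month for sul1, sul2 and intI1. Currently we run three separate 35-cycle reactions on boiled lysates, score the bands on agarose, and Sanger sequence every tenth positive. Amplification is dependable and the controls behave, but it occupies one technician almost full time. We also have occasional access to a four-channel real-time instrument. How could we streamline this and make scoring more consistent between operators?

I would combine the three targets into one endpoint multiplex, cutting 900 reactions a month to 300 without depending on instrument access.

- Choose products between about 150 and 800 bp, at least 100 bp apart. Add uidA as an internal control so failed lysates aren't scored negative.
- Start with 0.2 µM of each primer, 1 µL of lysate per 25 µL and 30 cycles. Run a 56 to 64 °C annealing gradient, then reduce any dominant primer pair.
- Prepare lysates in 96-well plates, and use premixed primers and multichannel-compatible gels.
- Fix the imaging exposure and score against a tenfold diluted carrier lysate on every gel. Repeat lanes lacking uidA in singleplex. Batch fainter bands for qPCR, since trace DNA can give repeatable bands with the correct sequence in noncarriers.
- Validate on about 50 previously typed isolates, with two operators scoring blind. Then reserve Sanger sequencing for unexpected bands and new primer lots.

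If you can book about four runs a month, a four-colour probe assay is better for consistency, because fixed thresholds and Cq cutoffs replace gel reading. Set cutoffs relative to single-copy uidA using known carriers. Carried genes should appear near or before uidA, while roughly ten cycles later suggests trace template. Retest intermediates from several colonies. Probes cost more, and you would need a mix suitable for hydrolysis probes, but lysates can wait at −20 °C for each session.

As a running check, sul1 and intI1 usually occur together in class 1 integrons. Discordant isolates do occur, but a sudden rise suggests that one target is dropping out.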